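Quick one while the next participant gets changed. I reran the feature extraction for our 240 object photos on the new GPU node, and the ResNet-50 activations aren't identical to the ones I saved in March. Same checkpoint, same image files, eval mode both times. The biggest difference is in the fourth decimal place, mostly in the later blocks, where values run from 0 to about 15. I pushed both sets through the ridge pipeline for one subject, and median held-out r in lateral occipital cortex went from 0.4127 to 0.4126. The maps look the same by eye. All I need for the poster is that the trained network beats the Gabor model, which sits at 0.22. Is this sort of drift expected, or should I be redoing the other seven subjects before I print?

Yes, that drift is expected, and you can print without redoing the other seven subjects.

Different GPUs and library versions use different convolution algorithms and add numbers in a different order, so they round slightly differently. Those differences accumulate through the network, which is why you see them mostly in the later blocks. A real mismatch, such as different image normalization or the wrong weights, would typically produce much larger changes than the fourth decimal place on values up to 15.

You've also already run the check that matters. Your median r moved by 0.0001, while the network's lead over the Gabor model is about 0.19, nearly two thousand times larger. The other subjects use the same features, so there's no reason to expect the drift to affect them appreciably either.

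Use the March results for all eight subjects so that everything comes from one extraction, and report r to two decimals, which gives 0.41 for this subject either way. Keep those activations with a note of the GPU and library versions. When you next change machines, compare with a tolerance, such as np.allclose with atol=1e-3, because an exact equality test will usually fail.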